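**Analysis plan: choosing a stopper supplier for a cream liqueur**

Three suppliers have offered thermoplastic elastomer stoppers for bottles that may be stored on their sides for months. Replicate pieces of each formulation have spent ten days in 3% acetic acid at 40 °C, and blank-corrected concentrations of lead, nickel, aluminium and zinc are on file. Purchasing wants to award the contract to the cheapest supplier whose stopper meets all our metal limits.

The award will wait for matching ten-day tests of fresh pieces in 50% ethanol, with their own blanks. Elastomers can release far more lead or nickel into this liquid, so even a wide pass in acid cannot qualify a liqueur stopper. Acid results remain in the analysis because they are usually higher for zinc and aluminium.

For every stopper and element, we will compare max(acid result, ethanol result) with the limit, then rank the passing stoppers by price. No reliable conversion between the liquids exists. Failures that change the award will be confirmed in the liqueur.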